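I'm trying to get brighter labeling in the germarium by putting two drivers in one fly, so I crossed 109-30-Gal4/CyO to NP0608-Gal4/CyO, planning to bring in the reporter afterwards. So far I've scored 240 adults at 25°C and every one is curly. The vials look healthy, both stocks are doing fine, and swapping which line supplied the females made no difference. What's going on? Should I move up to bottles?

Both drivers are inserted in the same gene, sickie (sick). NP0608 is a lethal allele and 109-30 fails to complement it, so flies carrying both die before adulthood, whichever line supplies the females. Each stock does fine because CyO provides a working copy of sick.

Bottles won't help, and I'd drop the pairing. A third of the adults, about 80, would have had straight wings if the combination were fully viable. Rare survivors are possible, but none in 240 puts them at no more than about 1% of adults. They would also be poor material, since reducing sick shortens follicle stem cell projections and raises differentiation markers in the cells you want to label. Outcrossing won't remove a problem caused by the insertions themselves.

For brighter labeling, I'd go straight to one driver with a stronger reporter, such as 20XUAS-6XGFP, or two copies of your current one. Cross each driver separately to the reporter, pick the brighter, and use it in your controls too, since carriers may have one impaired copy of sick. Shifting well-fed adults to 29°C for a few days and staining with anti-GFP will help further. If you need broader somatic coverage, try tj-Gal4 on its own.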